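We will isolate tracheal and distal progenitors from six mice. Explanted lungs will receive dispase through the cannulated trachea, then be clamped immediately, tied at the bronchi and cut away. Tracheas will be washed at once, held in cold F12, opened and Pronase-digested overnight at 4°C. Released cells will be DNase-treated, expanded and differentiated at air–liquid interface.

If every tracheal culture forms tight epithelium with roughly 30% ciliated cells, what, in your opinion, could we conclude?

The unusual step here is that your tracheas see dispase on its way to the lungs. Dispase cleaves basement membrane components and can loosen epithelium, so it could conceivably strip basal cells or impair their later attachment. However, that generally takes tens of minutes in the warm, or hours in the cold. Your exposure is brief, comes from the luminal side of an intact epithelium, and ends with immediate washing and chilling. The cells then spend the night in Pronase, a much broader protease that they routinely tolerate, and replace their surface proteins during expansion. Any added injury should be small, and serious damage would show up as poor attachment, leaky cultures or little ciliation.

Expansion could conceal some initial cell loss, since the survivors would fill the dish. That would matter for a claim of identical yield, but it does not undermine the finding that the recovered cells work.

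If all six form tight epithelia with roughly 30% ciliated cells, a reasonable figure for mouse tracheal cultures, I would conclude that your combined harvest reliably recovers tracheal progenitors able to expand, form a barrier and produce ciliated cells. The trachea is therefore usable from the same mouse whose lungs receive dispase. You would need a dispase-free comparison only to claim equivalence to the standard preparation, and the distal progenitors need their own readout.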